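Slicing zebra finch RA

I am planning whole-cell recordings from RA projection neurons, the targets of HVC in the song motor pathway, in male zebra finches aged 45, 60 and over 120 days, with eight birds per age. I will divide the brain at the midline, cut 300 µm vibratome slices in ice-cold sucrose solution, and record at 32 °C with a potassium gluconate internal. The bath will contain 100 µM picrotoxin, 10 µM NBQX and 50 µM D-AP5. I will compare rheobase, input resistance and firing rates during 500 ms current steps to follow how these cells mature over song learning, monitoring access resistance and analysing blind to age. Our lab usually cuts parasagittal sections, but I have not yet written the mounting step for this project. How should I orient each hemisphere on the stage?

The cutting plane matters most in RA when you need to preserve incoming axons, for example to stimulate the HVC and LMAN inputs separately. You are injecting current at the soma with AMPA, NMDA and GABA-A receptors blocked, so your measurements do not depend on keeping either tract intact. Those inputs do change over the ages you are studying, but the blockers should largely remove their fast synaptic contribution, however much of each pathway stays in the slice.

Dendritic truncation is more relevant, because losing membrane tends to raise input resistance and lower rheobase. However, RA projection neurons spread their dendrites in many directions within a compact nucleus, without a single long apical trunk that you must align with the blade. Any plane will trim some branches, and I see no good reason to expect another plane to treat your three ages more evenly than parasagittal does. A 300 µm slice should retain much of the arbor of a cell at ordinary patching depth.

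Older tissue will probably be more myelinated and harder to see into, but rotating the block will not remove that. RA should be recognisable in males at all three ages, and parasagittal sections give you the landmarks your lab already knows. Dividing the brain at the midline does not endanger it either, since it lies well lateral in the caudal arcopallium. That cut also leaves a broad, flat face that gives you a reproducible mounting angle from bird to bird.

I am confident your lab's usual orientation suits this experiment. Glue each hemisphere with its medial cut face down and its lateral surface up, and cut parasagittal slices, collecting those that contain RA as you work towards the midline.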